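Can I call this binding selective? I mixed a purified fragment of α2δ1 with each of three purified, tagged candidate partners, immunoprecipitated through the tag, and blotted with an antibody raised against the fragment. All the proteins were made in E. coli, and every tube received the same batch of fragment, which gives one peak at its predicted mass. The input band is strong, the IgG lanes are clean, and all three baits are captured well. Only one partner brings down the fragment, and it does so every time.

**Best answer:** Yes, under these conditions. A single antibody can mislead when a protein exists in differently modified pools, as heavily glycosylated α2δ1 may in tissue. One partner can then hold a form that the antibody misses, so you need probes against separate epitopes.

Your fragment, however, is one unmodified bacterial product, identical in every tube. An antibody that sees it with one partner will see it with the others on a denaturing blot. Keep your antibody, quantify unsaturated bands against IgG, normalize to captured bait, and report no detectable binding for the other two.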